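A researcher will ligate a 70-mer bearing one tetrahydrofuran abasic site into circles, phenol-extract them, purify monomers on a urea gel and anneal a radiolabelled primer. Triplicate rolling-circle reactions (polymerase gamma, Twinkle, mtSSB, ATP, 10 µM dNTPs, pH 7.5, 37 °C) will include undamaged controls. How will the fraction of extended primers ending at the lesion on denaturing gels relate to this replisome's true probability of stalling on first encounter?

I'll start with what the gel counts. With the label in the primer, each product contributes equally whatever its length. A strand that bypasses the lesion meets it again 70 nucleotides later, but any later stop runs as a separate, longer band. I would therefore divide the first stop, just before or opposite the lesion, by that band plus everything longer. Adding the later stops would wrongly count successful first passages as failures.

Could broken templates imitate the block? They would need to be common and broken right at the lesion. A natural abasic site cleaves readily, but tetrahydrofuran lacks the aldehyde needed for beta-elimination and should tolerate phenol and urea. The denaturing gel also separates closed circles from linear molecules. Later random nicks would give scattered stops, also seen in the undamaged controls, so I can dismiss this as a major source of the band.

I also have to consider repeated attempts. Polymerase gamma can idle, dissociate and rebind, so a primer that initially stalls may eventually pass. That makes the endpoint fraction an underestimate. For a large discrepancy, though, much of the stalled pool would have to escape. A noninstructive lesion, active proofreading and only 10 µM dNTPs all favour a persistent block, so I expect a modest difference, which a short time course would reveal.

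My last concern is that the first lap copies single-stranded template, before Twinkle has a duplex to unwind. That limits extrapolation to an established fork, although the block arises mainly at the polymerase active site, and I doubt that unwinding would remove it.

I expect the first-stop fraction to be high and a reasonable, slightly low estimate of first-encounter stalling in this system. I would report it with the incubation time and dNTP concentration, after subtracting any stop at that position on undamaged circles.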